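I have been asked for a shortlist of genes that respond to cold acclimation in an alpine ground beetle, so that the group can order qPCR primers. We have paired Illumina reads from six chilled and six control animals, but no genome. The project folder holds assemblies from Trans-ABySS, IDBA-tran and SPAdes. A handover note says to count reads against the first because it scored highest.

My shortlist depends on that reference. Redundant contigs split a gene's reads, fragments make one gene look like several, and chimeras could misdirect primers. So I need to know which score it won.

RSEM-EVAL rewards completeness while letting considerable duplication and misassembly past its size penalty. TransRate rewards lean, accurate contigs while overlooking fragmentation, and might have put the same file last. Reports of such reversals are mixed, so I will run both myself, with identical reads and a 200-base cutoff.

I will then compare complete BUSCOs and proteins nearly covered by individual contigs, setting aside obviously incomplete or broken assemblies. From the comparably complete remainder, I want the lowest redundancy, judged by duplicated BUSCOs and uncovered bases. If only bloated ones remain, I will cluster and reassess, checking that complete genes survive.

This rule is sensible, although its benefit to expression accuracy is untested. After recording both scores and my reasoning, I can quantify, test chilled against control, and screen shortlisted contigs for unrelated protein matches before anyone orders primers.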